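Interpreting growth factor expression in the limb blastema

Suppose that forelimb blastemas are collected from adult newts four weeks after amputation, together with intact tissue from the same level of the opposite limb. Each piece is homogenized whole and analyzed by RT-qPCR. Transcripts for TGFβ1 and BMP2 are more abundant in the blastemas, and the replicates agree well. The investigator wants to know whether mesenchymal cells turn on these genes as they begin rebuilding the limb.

A homogenate includes RNA from the blood inside the tissue. Newt erythrocytes are nucleated, make up roughly nine in ten adult blood cells, and carry transcripts for TGFβ1, BMP2 and several matrix metalloproteases. They gather in dilated stump capillaries and later clump in distal blastema vessels. Bulk expression can therefore rise while the mesenchyme stays unchanged, so erythrocytes must be tested explicitly.

First, assay the targets in whole blood beside blastema and intact limb.

Second, if blood is positive, separate erythrocytes from leukocytes. Wash the cells on a 15 µm mesh and spin those retained through 30% Ficoll at 100 g for 20 minutes. Confirm purity microscopically and repeat the assay. Include controls without reverse transcriptase, since these cells contain genomic DNA.

Third, and most decisively, localize the transcripts in four-week sections. Identify erythrocytes and vessel walls, and ask whether positive cells lie inside vessels, because a nuclear stain labels red cells too. Use negative controls for autofluorescence. In situ hybridization is preferable to antibody staining, as protein can leave the cell that made it.

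Fourth, for an additional but unvalidated estimate, measure an adult globin transcript in every sample. Using linear quantities:

Erythrocyte share ≈ (target/globin in purified erythrocytes) ÷ (target/globin in tissue).

This assumes that circulating and local erythrocytes are alike. Their expression varies with maturity and appears to shift near the wound, so compare the estimate with the sections.

Until the source is localized, report enrichment in whole tissue, naming both accumulated erythrocytes and resident cells as candidates. A blood contribution may be functional, although its size is unmeasured and no requirement for regeneration has been shown. The evidence comes from one newt species and other laboratories' results are mixed, so verify that it holds in your animals.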